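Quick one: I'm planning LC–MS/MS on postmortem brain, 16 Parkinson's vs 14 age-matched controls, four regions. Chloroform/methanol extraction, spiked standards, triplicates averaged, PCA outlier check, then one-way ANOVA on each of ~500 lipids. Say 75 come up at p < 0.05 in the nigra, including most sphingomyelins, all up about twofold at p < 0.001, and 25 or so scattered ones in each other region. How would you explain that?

It looks like a real sphingomyelin increase in the Parkinson's nigra, with little evidence of change elsewhere. Testing 500 lipids at p < 0.05 gives about 25 hits by chance, which is just what your other three regions show.

With 30 donors and uncorrected tests, could the nigral signature also be a product of the statistics? Roughly a third of those 75 could be false, so I wouldn't trust the marginal ones individually. But at p < 0.001 you expect only about 0.5 chance hits per region, and you have most of one class moving twofold in the same direction. Related lipids are correlated, so they aren't independent confirmations, but the class as a whole is still convincing. If there are, say, 15 to 20 such species, they would pass a 5% false discovery rate correction in that region comfortably. You've averaged the triplicates, so donors are the unit, and checked for outliers. A two-group ANOVA is simply a t-test, and a rank test or log transformation is very unlikely to erase a shift that strong.

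So the sphingomyelin result holds, and I'd report it with adjusted p-values while treating the scattered hits as noise. Biologically, it fits the region hit hardest by the disease, and could reflect altered sphingolipid turnover, the neuronal loss and gliosis there, or both.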